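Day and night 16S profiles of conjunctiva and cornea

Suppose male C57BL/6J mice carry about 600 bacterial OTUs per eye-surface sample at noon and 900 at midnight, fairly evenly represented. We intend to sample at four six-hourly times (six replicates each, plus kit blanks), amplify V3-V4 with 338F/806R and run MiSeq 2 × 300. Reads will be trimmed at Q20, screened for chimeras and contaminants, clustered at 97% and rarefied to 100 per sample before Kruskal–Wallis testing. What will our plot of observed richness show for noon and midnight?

The plot will show nearly the same richness at both times, roughly 92 OTUs at noon and 95 at midnight, with overlapping replicates. The true 50% increase will almost disappear.

The deciding question is whether the depth is enough to encounter most of the taxa. A sample rarefied to 100 reads cannot contain more than 100 OTUs, however many reads the MiSeq originally produced. With 600 or 900 fairly evenly represented OTUs, almost every read drawn belongs to a new one, so both groups sit just below that ceiling.

For S equally abundant OTUs and n reads, the expected number observed is S × [1 − (1 − 1/S)^n]. At 100 reads, this gives about 92 for 600 OTUs and 95 for 900. Some unevenness would lower both figures a little. Random subsampling alone gives a standard deviation of roughly two to three OTUs per sample, about the size of the gap. With six replicates per time, Kruskal–Wallis testing will probably be nonsignificant, and even a significant result would greatly understate the change. Giving both groups the same depth does not rescue the comparison, because the shared ceiling compresses the very difference you want to measure. A flat plot would therefore be no evidence that richness is constant through the day.

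The remedy is to rarefy to a much greater depth. At 5,000 reads, perfectly even communities would reveal essentially all 600 and about 897 of the 900 OTUs. Aim for roughly 10,000 or more reads per sample after chimera and contaminant removal to allow for rarer taxa, and check that the rarefaction curves level off. If a few poor libraries are forcing the cutoff down to 100, resequence or exclude them. The plot should then show approximately 600 OTUs at noon and 900 at midnight.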